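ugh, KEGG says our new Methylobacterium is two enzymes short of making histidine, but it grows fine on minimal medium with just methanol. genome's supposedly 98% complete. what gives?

It's most likely an annotation gap, since growth on methanol alone means it makes its own histidine.

1. KEGG may have missed divergent enzymes. Histidinol-phosphate phosphatase is the classic case, as alphaproteobacteria often use HisN, which gets labelled as an inositol monophosphatase. HisC can likewise appear as a generic aminotransferase. Run your proteins through GapMind, which knows many of these alternatives.
2. The genes may be uncalled or frameshifted. Search the assembly by tblastn with the corresponding Methylorubrum extorquens AM1 proteins.
3. They may lie in an assembly gap, which 98% completeness allows. If tblastn finds nothing, search the raw reads.

If your inoculum came straight from rich medium, wash the cells and passage them two or three times on minimal medium to exclude carryover.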